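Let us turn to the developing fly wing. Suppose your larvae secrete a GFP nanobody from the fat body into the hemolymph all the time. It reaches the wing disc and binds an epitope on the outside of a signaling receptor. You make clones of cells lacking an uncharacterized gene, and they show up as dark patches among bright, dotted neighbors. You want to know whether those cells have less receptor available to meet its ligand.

You will want to say yes. But ask what happens to a labeled receptor when the cell swallows it. The nanobody goes along, and fresh nanobody labels the next receptor. Acid and proteases take time to extinguish that light.

Call surface fluorescence S, the internalization rate constant k, and the lifetime of the light inside T. At steady state you see S times one plus kT. If kT is four, four fifths of the light is internal. Stop uptake, and the patch darkens unless surface receptor rises at least fivefold.

So here is what you do. First, give the receptor a red cytoplasmic tag. Red alone suggests receptor on its way out, while red with green means it has reached the surface at some time. Make sure green disappears without the epitope.

Second, and this matters most, find the dominant pool in normal cells. Add up green in dots and compare it with diffuse green. Bleach both pools of a directly tagged receptor. Membrane recovers by lateral diffusion, while isolated vesicles barely do. Surface clusters can sit still too, so check AP-2 and Rab7 overlap. If the light is mostly on the membrane, a block may brighten the cell instead.

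Third, measure total green and dot density separately, inside and outside clones. When both fall, suspect reduced uptake.

Fourth, warm animals carrying temperature-sensitive dynamin alongside controls, and count dots region by region. Losing dots supports an endocytic origin. Keeping them settles nothing, so verify the block, revisit your markers and try removing AP-2.

Fifth, use red to look for reduced expression or retention. The bright neighbors already show that nanobody is being secreted.

Finally, examine distribution with a direct endogenous tag, since overexpression can misplace receptors. The evidence for this dimming rests on one receptor in a worm neuron, so you must measure its size in your discs.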